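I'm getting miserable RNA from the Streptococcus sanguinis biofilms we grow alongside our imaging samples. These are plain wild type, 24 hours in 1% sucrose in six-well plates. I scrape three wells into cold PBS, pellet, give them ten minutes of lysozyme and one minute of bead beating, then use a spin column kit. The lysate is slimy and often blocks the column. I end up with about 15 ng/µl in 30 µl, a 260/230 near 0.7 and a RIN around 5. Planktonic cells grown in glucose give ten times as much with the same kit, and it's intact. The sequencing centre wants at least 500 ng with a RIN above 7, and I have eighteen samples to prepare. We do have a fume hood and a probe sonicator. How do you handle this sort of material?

The likeliest culprit is glucan made from the sucrose, which shields cells, blocks columns and carries over salts. Slow handling before lysis probably explains the degradation. I'd switch to bead beating in TRIzol, using the hood.

1. Drain the wells, scrape straight into RNAprotect Bacteria, leave five minutes and pellet. Freeze at −80 °C if needed.
2. Skip lysozyme. Add 1 ml TRIzol and 0.1 mm beads, then beat in screw-cap tubes for three or four 45-second rounds, icing between them.
3. Spin at 12,000 g for ten minutes at 4 °C, leaving the debris and insoluble glucan behind.
4. Add 200 µl chloroform to the supernatant, shake and spin for 15 minutes.
5. Mix the aqueous phase with an equal volume of 70% ethanol and load your column. Include DNase and an extra wash, then elute in 30 µl.

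Try two spare samples first. You already recover about 450 ng, so judge mainly by RIN.

If yield stays low, sonicate the stabilised cells on ice for three ten-second bursts and pellet before lysis, or pool six wells. If slime persists, precipitate the aqueous phase with 250 µl isopropanol and 250 µl of 0.8 M sodium citrate, 1.2 M NaCl before the column.

Keep the sucrose so the RNA matches your imaging, and process the eighteen in batches of six with conditions mixed.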